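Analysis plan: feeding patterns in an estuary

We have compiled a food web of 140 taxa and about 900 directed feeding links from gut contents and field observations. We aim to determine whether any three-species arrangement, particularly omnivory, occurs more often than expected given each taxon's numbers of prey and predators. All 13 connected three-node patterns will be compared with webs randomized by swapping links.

Statistic. The primary measure will be each pattern's count. We will also calculate concentration, its count divided by that of all connected triples, and confirm which the software reports. Swapping changes this denominator, so the measures can yield contrary conclusions. Concentration findings will be described as shares.

Replication. Each randomized web descends from the one before, and a long sequence may cover only a narrow set of similar webs. One run could therefore overstate significance while appearing well behaved. We will run four chains of 10,000 webs under different seeds, store all counts, and compare histograms, means, standard deviations and verdicts. This comparison will govern whether any claim is made. For each chain and pattern, effective sample size will be estimated as N/(1 + 2Σρ), with N the number of webs and ρ the autocorrelation at each lag.

Disagreement. Should chains differ, we will increase the swaps preceding and separating samples and repeat all four. If practical, we will instead draw webs independently by pairing link ends at random and rejecting any invalid web whole, though this will probably be too slow. Patterns still in dispute will be declared unresolved.

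Probabilities. Because counts may be skewed or have several peaks, we will not convert z-scores to p-values. We will use p = (b + 1)/(N + 1), where b webs equal or surpass the observed value. Probabilities below roughly the reciprocal of the effective sample size will be treated as beyond our resolution.

Multiple patterns. The Bonferroni threshold will be 0.05/13. We will correlate pattern counts across randomized webs and discuss tightly correlated patterns as possibly a single finding.

Reporting. We will give the statistic, sampler settings, fold enrichment, empirical p-values and between-chain ranges. It is not known how commonly these sampling failures affect food webs, and matching chains will not be presented as proof of uniform sampling.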